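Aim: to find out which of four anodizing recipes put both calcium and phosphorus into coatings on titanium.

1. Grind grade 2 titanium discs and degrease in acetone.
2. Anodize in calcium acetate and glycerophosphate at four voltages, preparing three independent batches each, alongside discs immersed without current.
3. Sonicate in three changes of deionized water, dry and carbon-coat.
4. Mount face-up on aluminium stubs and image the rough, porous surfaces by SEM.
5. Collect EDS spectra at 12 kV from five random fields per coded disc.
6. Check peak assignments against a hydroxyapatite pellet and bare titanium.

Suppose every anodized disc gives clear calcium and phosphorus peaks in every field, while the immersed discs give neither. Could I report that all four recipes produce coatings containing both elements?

Your spectra will register calcium and phosphorus anywhere in the excited volume, roughly the top micrometre at 12 kV, whether they belong to the coating or to something lying on it. That voltage comfortably excites both the phosphorus line at 2.01 keV and the calcium line at 3.69 keV. Any beam reaching the substrate adds mainly titanium, since grade 2 metal contains neither element at levels that would give clear peaks.

Mistaken identity is unlikely. Gold or platinum coatings would crowd the phosphorus line, but you are using carbon. Zirconium from an abrasive could overlap it, but should also appear on the immersed discs. Titanium's main line at 4.51 keV and its escape peak near 2.77 keV are well clear, and calcium's escape peak near 1.95 keV is too weak to imitate substantial phosphorus. The aluminium stub lies beneath the disc, beyond the beam's reach.

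Dried electrolyte is the strongest alternative, because it contains both elements and a porous oxide retains liquid better than the smoother immersed controls. Those controls therefore cannot exclude it alone. However, these salts are water-soluble, and three rounds of sonication should remove accessible residue. Leftovers are unlikely to give clear peaks in every random field across independent batches, while material sealed into the oxide during growth is reasonably counted as part of the coating. Roughness changes X-ray absorption and would undermine precise concentrations or ratios, but it cannot create characteristic peaks, and your claim concerns only presence. Nor does that claim depend on showing hydroxyapatite or a uniform distribution with depth.

I would go ahead as planned. With the results you describe, the risk that residue or spectral overlap explains both peaks is low, and I would be confident reporting that all four recipes produce coatings containing calcium and phosphorus, as detected by EDS after washing. The negative immersed discs would further support the reading that anodizing, rather than simple contact with the solution, put them there.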